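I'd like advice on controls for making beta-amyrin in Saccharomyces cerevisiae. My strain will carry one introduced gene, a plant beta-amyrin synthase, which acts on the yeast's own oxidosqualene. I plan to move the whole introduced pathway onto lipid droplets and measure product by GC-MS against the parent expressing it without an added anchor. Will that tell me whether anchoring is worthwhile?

Yes, that is the right comparison.

The parent becomes an insufficient control when several enzymes are anchored together. In the yeast prodeoxyviolacein pathway, such a combination can beat the parent yet make less than half as much as the best single fusion. Results differ from lab to lab, which is why combinations need checking against that fusion. Your introduced pathway consists of one synthase, however, so anchoring all of it already gives you a single fusion.

Make the anchor by deleting one arm of the hydrophobic hairpin from Erg1 or Tgl1. Leave the hinge intact, including its proline and positively charged residues, because fusions without it fail to anchor. Attach it to whichever end of the synthase tolerates additions.

Oxidosqualene is hydrophobic, so choose the inward-facing arrangement. For enzymes with such substrates, this can give roughly twice the yield in cells that facing the cytosol does. Judge production in cultures, because that advantage almost disappears in lysates. An enzyme with a water-soluble substrate would need to face the cytosol instead.

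Next, confirm by microscopy that the fusion sits on droplets. To assess which way it faces, prepare a lysate gently, treat it with proteinase K and blot for the synthase alongside an untreated portion. Inward-facing cargo should be protected, whereas cargo exposed to the cytosol should be digested.

Finally, grow the fusion strain and its parent together in triplicate. Give the synthase the same promoter and gene copy number in each, so that neither explains a difference in yield. Harvest at the same time, extract identically and run your GC-MS.

Go ahead with your two strains, and adopt the anchored synthase if it makes more beta-amyrin.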